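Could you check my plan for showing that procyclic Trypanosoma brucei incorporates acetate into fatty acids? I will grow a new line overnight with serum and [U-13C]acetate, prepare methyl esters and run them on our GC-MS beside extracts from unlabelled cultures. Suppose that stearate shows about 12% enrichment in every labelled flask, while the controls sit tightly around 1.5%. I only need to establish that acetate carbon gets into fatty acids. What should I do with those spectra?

Most people would first compare the labelled spectra with the controls, and here that is right. Trouble arises when fatty acid enrichment stays at background, as it can in serum-grown procyclic cells even while 14C-acetate reveals incorporation. A flat reading would mean only that the label was below detection. Your stearate would stand far above the controls, so the instrument would plainly be seeing the label. Correct for natural abundance, give the excess enrichment with its scatter between flasks, and report incorporation from the GC-MS data. You need no radioactive experiment.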